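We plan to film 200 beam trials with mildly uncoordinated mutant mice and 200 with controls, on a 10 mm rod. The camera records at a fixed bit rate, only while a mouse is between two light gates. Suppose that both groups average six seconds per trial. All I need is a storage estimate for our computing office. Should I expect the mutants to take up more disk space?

Best answer: Equal times from unequal animals do catch the eye, because a second way of finishing a job can hide the loss of the first. A bacterium missing an antibiotic's first gene can still protect roots, probably by completing the compound from a borrowed intermediate.

Similarly, a poor walker may crawl across at normal speed. Results differ between labs, so anyone judging coordination should check by scoring walks, crawls and failures across several diameters.

But that only misleads when time stands in for skill. You are using time to calculate file size, and six seconds of crawling fills as much disk as six seconds of walking. Expect the same storage for both groups, and multiply 1,200 seconds by your bit rate for each.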